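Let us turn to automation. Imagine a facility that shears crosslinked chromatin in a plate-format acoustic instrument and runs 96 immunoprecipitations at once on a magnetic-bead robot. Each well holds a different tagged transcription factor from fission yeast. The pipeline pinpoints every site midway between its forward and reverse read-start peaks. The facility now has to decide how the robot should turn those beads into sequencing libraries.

You might pick on-bead Tn5 tagmentation because it automates so easily. But think about that midpoint. Acoustically sheared fragments span the crosslink, leaving forward starts on the left and reverse starts on the right. Tagmentation puts both on either side and can favor longer fragments, so your positions get worse, robot or no robot. Program it to elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters to the sheared ends. Few factors have been examined this way, so plot the strands separately around known motifs in a few wells before committing the plate.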